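A tiny step in a warm polymer film smooths out under surface tension, and its speed is used to measure viscosity. On a nonstick coating, the film also slips. An analysis that sets slip to zero still matches the profile, but explains the extra speed with a viscosity that may be severalfold too low.

Pollution accounting has a similar weakness. When airborne carbon is shared among a list of sources, striking off gas combustion can push up the garbage-burning estimate while the fit hardly moves, probably because gas's marker compounds must go somewhere. In the film, and probably in the air too, an excluded contribution reappears under another name.

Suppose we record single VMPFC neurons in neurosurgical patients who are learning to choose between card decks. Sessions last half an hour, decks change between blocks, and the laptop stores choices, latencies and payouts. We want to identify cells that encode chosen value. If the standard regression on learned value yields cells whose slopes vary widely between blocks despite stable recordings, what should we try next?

That regression sets the effect of confidence to zero. Confidence corresponds to the slip or the gas, and the value slope to the estimate that absorbs it. Because patients generally feel surer as chosen value rises, a cell that fires with confidence would acquire a positive value slope, varying with how closely the two align in each block. We would mislabel it an unreliable value cell. This confound is known from fMRI and only suspected for these neurons.

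A film's viscosity can be calibrated on a separate surface, but confidence must be measured during the same trials.

1. Ask for a 50–100% confidence rating after every choice, before the payout.
2. Z-score ratings and chosen value within patient and run, and inspect their correlation, since heavy overlap makes both estimates imprecise.
3. Enter both in one GLM per neuron, without orthogonalisation.
4. Compare the coefficients, and credit a cell with value coding beyond confidence only if its value term survives.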